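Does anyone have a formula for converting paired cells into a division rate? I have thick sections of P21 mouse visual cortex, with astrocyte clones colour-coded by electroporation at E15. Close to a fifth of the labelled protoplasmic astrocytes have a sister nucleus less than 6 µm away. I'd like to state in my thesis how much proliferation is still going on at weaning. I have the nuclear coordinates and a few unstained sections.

Those counts cannot give you a division rate. Expect around 20% of labelled astrocytes in such doublets at P4, P7 and P21 alike, although division has almost ended by weaning. Sisters separate less as the cortex matures, so old pairs apparently linger, and counting them as new would greatly inflate your estimate. That explanation rests on limited evidence from fixed tissue, so stain your spare sections for Ki67 and check the pairs. Report the Ki67-positive percentage of labelled astrocytes as proliferation, and present your doublet percentage as spatial arrangement.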